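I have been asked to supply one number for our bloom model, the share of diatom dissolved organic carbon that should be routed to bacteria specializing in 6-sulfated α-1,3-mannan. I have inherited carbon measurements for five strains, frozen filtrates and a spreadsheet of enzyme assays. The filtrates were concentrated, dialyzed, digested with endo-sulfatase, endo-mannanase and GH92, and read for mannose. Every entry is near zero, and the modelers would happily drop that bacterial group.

Dropping the group depends on those zeros being real, and I cannot tell that they are. Dialysis leaves the other exuded polymers in place, and good enzymes can fail outright in that mixture. The readout was also wrong, since this digestion ends mostly at mannose-6-sulfate. I will mark the spreadsheet inconclusive and go back to the filtrates.

Above all, I need anion exchange ahead of the digest. I will start with 200 mL per strain, a 1.35 M NaCl wash and a 2.5 M elution, followed by desalting. These strains are new to me, so I will first collect salt steps and acid-hydrolyze portions to see where the mannose comes off.

Next I will digest with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS at pH 7.5, plus 0.5 M NaCl and sea salts for calcium, keeping an undigested aliquot. To retain the mannose assay, I must add an exo-acting mannose-6-sulfate sulfatase. Otherwise I will use PAHBAH. On a fluorophore-assisted gel, I should see the two endo enzymes make a ladder that GH92 reduces to sulfated monomer.

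After subtracting the undigested signal, I will read mass from a curve of digested pure mannan. I will run a known quantity through the column too, expecting about four fifths back. Eluate mass divided by both fractional recovery and filtrate volume gives the concentration. Weighing isolated polymer could put me severalfold too low. Multiplying the concentration by the mannan's carbon mass fraction, then dividing by dissolved organic carbon in matching units, gives the modelers their share.

Any strain that stays blank gets a mannan spike, compared against the same spike in buffer. Poor recovery sends it back for cleanup, while good recovery lets me report it as not detected, for this structure only. The inhibition is thinly documented and quantification has barely been tested across species, so I will send those checks along with the number.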